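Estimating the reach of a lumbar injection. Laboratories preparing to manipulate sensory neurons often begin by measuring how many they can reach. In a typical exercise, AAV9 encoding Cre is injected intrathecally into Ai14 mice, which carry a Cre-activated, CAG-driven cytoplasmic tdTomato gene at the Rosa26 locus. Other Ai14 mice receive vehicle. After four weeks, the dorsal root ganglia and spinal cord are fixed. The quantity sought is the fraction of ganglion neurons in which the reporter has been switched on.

Identify neurons with an independent marker first, and then score the tdTomato protein within each outline. Choosing cells while viewing the red channel draws the eye to labelled ones and inflates the estimate.

Protein is an appropriate readout in this experiment. It becomes unreliable when expression per cell is close to background, as may occur with virally delivered GluCl whose fluorescent tag is fused to the channel. Such constructs are better counted by amplified in situ hybridisation. Ai14, however, makes a soluble protein from a strong genomic cassette. Once recombined, a neuron fills with tdTomato regardless of how much Cre the virus continues to supply. Ordinary fluorescence microscopy is sufficient.

1. Cryoprotect the fixed ganglia and cut sections, using the same spinal levels in every animal. Space the sampled sections so that no neuron is counted twice.
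2. Immunostain for a neuronal marker such as NeuN. Native tdTomato normally survives fixation well, and an anti-RFP antibody can be added if processing has dimmed it.
3. Acquire all images with the same exposure and gain, keeping bright somata below saturation.
4. With the red channel hidden, outline neuronal profiles that contain a nucleus. Aim for roughly 300 or more per mouse.
5. Measure red intensity in each profile. Place a single threshold in the gap between the dim and bright populations, and take care not to mistake labelled fibres or satellite cells for a positive soma.
6. Divide positive neurons by all neurons examined, and summarise the results with the mouse as the unit.
7. Score vehicle-treated mice in the same way to establish reporter expression without Cre, and inspect the cord for labelled cell bodies. Red afferent fibres are expected there and do not themselves indicate spread.

State the result as the percentage of neurons that underwent recombination. Because a little Cre is enough, another cargo may be detectable in fewer cells.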